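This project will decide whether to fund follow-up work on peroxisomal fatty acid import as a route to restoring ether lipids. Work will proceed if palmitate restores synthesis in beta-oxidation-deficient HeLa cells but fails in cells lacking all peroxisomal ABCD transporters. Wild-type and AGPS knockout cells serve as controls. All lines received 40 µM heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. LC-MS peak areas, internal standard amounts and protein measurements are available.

**Endpoints.** The funding decision will rest on background-subtracted PE(O-39:7), an ether phosphatidylethanolamine (PE). The ether phosphatidylcholine (PC) marker PC(O-37:4) will be secondary, and the classes will not be pooled.

**Rationale.** Under palmitate, ether PE synthesis recovers almost entirely in beta-oxidation-deficient cells, whereas ether PC labeling remains where it was. A PC endpoint would make both mutants look unresponsive and could end the project wrongly. Pooling would weaken the contrast between them. It would also make both look closer to normal, because palmitate markedly reduces ether PC labeling in wild type.

**Procedure.**

1. Verify that each marker is abundant and increases with labeling time. If necessary, select a replacement within its class from O-37:4, O-37:5, O-39:6 and O-39:7. Exclude odd-chain diacyl lipids.
2. Compute abundance, in arbitrary units, as (marker area / class standard area) × standard amount / mg protein. Use PE(14:0/14:0) and PC(14:0/14:0) for their respective classes.
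3. Compute synthesis as abundance with heptadecanol minus abundance without it, within each line and treatment.
4. Estimate each mutant's change in PE synthesis with palmitate, with its uncertainty. Present the resulting level against untreated and supplemented wild type.
5. Require almost no synthesis in the AGPS knockout and agreement among the other labeled ether PE species.
6. Tabulate PC separately. Treat a fall accompanied by rising palmitoyl diacyl PC as a possible compositional shift.

**Decision.** Follow-up will proceed if the checks pass and the PE marker clearly rises in the beta-oxidation mutant but not in the transporter mutant. Unchanged PC will not count against proceeding.

**Limits.** The assay reports net incorporation and cannot assess fatty alcohol supply. Evidence for the divergence covers a single dose and time in HeLa, so both classes will be reassessed if the follow-up uses other cells or fatty acids.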